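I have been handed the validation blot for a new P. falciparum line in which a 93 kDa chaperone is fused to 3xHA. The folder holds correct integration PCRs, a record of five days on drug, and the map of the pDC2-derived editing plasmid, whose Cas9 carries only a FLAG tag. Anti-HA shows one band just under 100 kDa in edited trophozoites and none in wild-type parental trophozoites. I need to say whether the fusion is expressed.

My first move is to check the tag on Cas9, because that decides whether the parent is an adequate control. Many pDC2 plasmids put 3xHA on the nuclease, which can outlast a short selection and show up near 168 kDa, with a probable fragment near 95 kDa. That would be uncomfortably close to this chaperone, and I would then need a line expressing the same Cas9 without the tagged target.

This map shows FLAG alone. However much Cas9 remains, neither it nor its fragments will carry HA. The chaperone fusion is the only HA protein we introduced, so comparing edited and parental parasites answers the question. I have no reason to request another control line or test for plasmid loss.

I will do the ordinary checks, making sure that the two lanes were comparably loaded and transferred and that the band sits sensibly against the ladder. Provided those hold, I will report that the tagged chaperone is expressed in trophozoites and file the uncropped image with the integration PCRs.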